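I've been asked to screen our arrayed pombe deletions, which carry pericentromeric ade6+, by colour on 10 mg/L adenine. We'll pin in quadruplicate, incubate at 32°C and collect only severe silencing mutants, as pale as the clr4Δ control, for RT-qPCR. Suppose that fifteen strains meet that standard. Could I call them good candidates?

I'd be judging a process by a distant visible consequence. That gets unreliable when unrelated changes can mimic the signal, especially a faint one. With this reporter, pink colonies are a poor source of known silencing genes, probably because many deletions shift pigmentation alone. For partial defects, growth without adenine gives a much richer list.

That disadvantage only matters if I draw on the intermediate class, though, and we want nothing short of a clr4Δ-like phenotype. At that end, the available evidence puts colour about level with growth, and most hits are known silencing genes.

So yes, the fifteen would be good candidates for severe defects. I'll score the low-adenine plates as planned, pick the strains that match clr4Δ, and take them on to RT-qPCR.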